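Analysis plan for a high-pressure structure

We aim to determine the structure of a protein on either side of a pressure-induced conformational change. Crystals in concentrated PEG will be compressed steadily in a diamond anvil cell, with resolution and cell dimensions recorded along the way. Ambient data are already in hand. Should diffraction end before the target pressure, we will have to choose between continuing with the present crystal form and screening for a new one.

That choice will not rest on a failed ramp alone, because a crystal's tolerance can depend on how it was brought to pressure. In one H-Ras crystal form, continuous compression destroys diffraction, while a night spent well below the transition permits good data above it. The evidence is qualitative and the cause unresolved, so we will treat this as a possibility to test in our protein.

We will compress normally first. Crystals that reach the target with good diffraction and stable cell dimensions will be measured directly.

If diffraction disappears, we will repeat the ramp on another crystal to confirm the failure pressure. We will then keep a fresh crystal overnight at roughly two-thirds of that value, which is only a starting estimate, before continuing to the target. The medium, temperature and ramp rate will stay the same, and every data set will be reported with its pressure history.

If this yields usable diffraction, we will keep the present form and budget the additional night. If it does not, we will try much slower compression or a different medium, and screen for a new form if those also fail.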